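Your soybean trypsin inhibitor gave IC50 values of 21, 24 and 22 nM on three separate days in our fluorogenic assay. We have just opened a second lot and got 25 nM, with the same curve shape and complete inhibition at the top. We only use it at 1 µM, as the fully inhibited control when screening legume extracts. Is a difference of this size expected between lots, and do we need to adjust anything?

Yes, a difference that small is expected, and you don't need to adjust anything. Your 25 nM is only about 12% above the earlier mean of 22 nM, which is well within ordinary variation from weighing, dilution and the assay itself. The matching curve shape and complete inhibition show that the new lot is behaving properly.

At 1 µM you are at 40 times the IC50, so the shift won't affect your fully inhibited control. Record the lot number and its IC50, and carry on screening.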